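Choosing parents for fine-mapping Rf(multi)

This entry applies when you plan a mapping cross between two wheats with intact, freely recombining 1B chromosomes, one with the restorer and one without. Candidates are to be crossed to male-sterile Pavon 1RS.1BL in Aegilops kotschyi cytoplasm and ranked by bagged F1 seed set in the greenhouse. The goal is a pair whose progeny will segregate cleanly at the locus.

Confirm the low parent by backcrossing before you build the population. Some parents of almost seedless F1s carry a working Rf(multi), so the extremes of your ranking may both have it.

1. Pollinate each low-ranking F1 with the Pavon 1RS.1BL maintainer. Restoration missed in the F1 can appear in this next generation.
2. Select seedlings with one intact 1B and one 1RS.1BL. They retain the candidate's restorer region at the F1 dose.
3. Grow sterile, normal-cytoplasm and single-copy restorer controls with them, to show what each class sets that season.
4. Bag heads before flowering to exclude stray pollen, then count seed. About 2 seeds per spikelet is normal for one copy. It disqualifies the candidate as a null parent, although it does not rank the allele's strength.
5. Backcross sterile families again and check the candidate with a second tester, since a result with one sterile line need not hold with another.
6. Choose a low parent that stays sterile throughout, and pair it with one that plainly restores the tester you will use for mapping.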